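When a sign is easier to achieve than the outcome it represents, counting the sign inflates success.

Consider an additive meant to protect a protein from freezing. A small dose can keep light scattering steady after thawing, although nearly all the protein has already clumped. Stopping clumps from growing takes much less additive than preventing them, so protection has to be judged by what remains soluble.

In nematode embryos, pairs of gut cells turn until one lies above the other. Their nuclei can reach those positions while the cells stay put. Scoring nuclei therefore passes embryos that membrane labelling would fail. In both cases, the easy requirement is met and the demanding one goes unobserved.

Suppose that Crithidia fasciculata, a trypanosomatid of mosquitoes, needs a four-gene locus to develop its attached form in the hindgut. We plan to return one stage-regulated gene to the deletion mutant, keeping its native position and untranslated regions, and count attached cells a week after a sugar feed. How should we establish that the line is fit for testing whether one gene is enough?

The handiest evidence would be a culture blot and RNA from mosquitoes. Like the steady trace and the well-placed nuclei, both could look right without the needed outcome, here protein in the hindgut. A silent construct would then be mistaken for an inadequate gene.

In the related Leishmania, add-backs of this design can pass both checks and still lack detectable protein in the insect. The mechanism is unknown, so for Crithidia this is a suspicion to test.

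Run wild type, the deletion, the single-gene line and an intact whole-locus add-back together. Immunostain hindgut cells when wild type normally expresses the protein, with cultured add-back cells at identical settings. Take background from gut-derived deletion cells and compare within morphological stages. Call the gene insufficient only if its protein appears properly, attachment still fails, and the whole locus rescues. If protein is absent, report sufficiency as unresolved, since in cells that never reach the expressing stage the absence could precede or follow from the block.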